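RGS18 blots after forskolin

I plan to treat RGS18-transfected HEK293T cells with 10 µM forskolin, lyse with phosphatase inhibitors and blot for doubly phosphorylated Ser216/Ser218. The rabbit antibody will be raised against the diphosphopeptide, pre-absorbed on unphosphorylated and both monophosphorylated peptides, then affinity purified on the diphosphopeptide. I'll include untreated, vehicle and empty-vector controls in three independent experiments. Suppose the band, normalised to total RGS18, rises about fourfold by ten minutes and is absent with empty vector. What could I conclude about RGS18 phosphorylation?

The reading depends chiefly on what the antibody recognises. Forskolin activates PKA, so a rise in singly phosphorylated Ser216 could masquerade as double phosphorylation. However, absorption against both monophosphopeptides and the unphosphorylated peptide removes precisely the antibodies responsible. Enough would have to escape to supply most of the stimulated band, which is unlikely after thorough depletion. A peptide dot blot would document this.

Among the other reagents, the solvent is covered by the vehicle control, and transfection is shared by treated and untreated cells. Phosphatase inhibitors preserve phosphate but leave kinases active. Continued phosphorylation would have to be substantial in cold lysate, where ATP is greatly diluted, so prompt denaturation leaves little scope for it. Normalisation could mislead if phosphorylation masked the total antibody's epitope, but this would require roughly three quarters of that signal to vanish, which would be obvious at equal loading.

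The supported conclusion is that forskolin raises the proportion of transfected RGS18 phosphorylated at both Ser216 and Ser218 about fourfold within ten minutes in HEK293T cells, given exposures in the linear range. The empty-vector lane ties the band to RGS18. The result does not give absolute occupancy, show which site gained phosphate, or establish that PKA directly modifies both.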